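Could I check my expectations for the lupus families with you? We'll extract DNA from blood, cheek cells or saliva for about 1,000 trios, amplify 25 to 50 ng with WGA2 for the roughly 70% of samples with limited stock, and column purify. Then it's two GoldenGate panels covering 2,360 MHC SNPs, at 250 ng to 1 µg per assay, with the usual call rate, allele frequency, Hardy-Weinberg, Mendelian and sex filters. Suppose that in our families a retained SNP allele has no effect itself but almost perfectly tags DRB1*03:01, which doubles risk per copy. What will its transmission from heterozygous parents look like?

A heterozygous parent passes on either haplotype equally often, but you select families through an affected child. If one haplotype doubles risk, it turns up in those children twice as often as the other. A nearly perfect tag travels with it, whether or not the SNP does anything itself.

The main place that ratio could be distorted is amplification. Cheek and saliva extracts contain bacterial DNA, so some of your input isn't human, and WGA2 fragments the template and copies it unevenly. Losing one allele would turn a heterozygote into an apparent homozygote. However, 25 to 50 ng is roughly 4,000 to 8,000 diploid genomes, so even a half-bacterial sample leaves thousands of copies of each allele. Random dropout should be rare unless the DNA is badly degraded. The column removes primers and very short fragments without regard to allele, and products of a few hundred bases are long enough for GoldenGate's short targets.

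At calling, amplified samples may form shifted clusters at some loci, and miscalls or selectively missing heterozygotes tend to create apparent overtransmission of the common allele. That would weaken this signal, but erasing it would mean losing about half the tag's transmissions. A SNP that bad should fail your call rate, Hardy-Weinberg or Mendelian filters. Residual errors at a retained SNP might plausibly move the result by a percentage point or two, and viewing amplified and unamplified clusters separately is an easy check.

Expect the tagging allele to be transmitted about two thirds of the time, essentially matching DRB1*03:01. Assuming a population frequency near 12%, you should have roughly 550 informative parents, giving about 365 transmissions against 185 non-transmissions, with a sampling range of roughly 63 to 71%. That will be a strong association, which should disappear on conditioning on DRB1*03:01.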